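Colloid chemists add dissolved polymer to make tiny coated beads clump together. If they switch from long chains to short ones, a hard-sphere formula tells them to raise the dose modestly. The real requirement is far higher, possibly because short chains enter the soft coating, and every trial tube can stay dispersed.

Notice what is general here. The calculation treats the new material as though it behaved like the old, so its answer stays too close to the old answer. Now come with me to a soil laboratory.

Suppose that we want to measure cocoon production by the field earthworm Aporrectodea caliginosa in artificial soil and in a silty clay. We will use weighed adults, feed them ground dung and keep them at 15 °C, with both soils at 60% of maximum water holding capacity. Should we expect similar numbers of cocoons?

We too are extending a recipe beyond its source. Artificial soil corresponds to the long chains, our clay to the short ones, and water is the dose. The analogy alone can't tell you the direction, but soil physics can: fine pores hold water tightly. Such a soil can sit near −1,600 hPa at 60%. I would suspect far fewer cocoons in the clay, and we might wrongly call it poor habitat.

What you should equalize is suction. Measure each soil's retention curve and add enough water to reach about −40 hPa, or pF 1.6. Natural soils can take 65–80% of capacity, so don't stop at the guideline's ceiling. That target is workable for Eisenia fetida, so pilot it with our species, alongside clay at 60%. If I'm right, the wetter clay should give more cocoons.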